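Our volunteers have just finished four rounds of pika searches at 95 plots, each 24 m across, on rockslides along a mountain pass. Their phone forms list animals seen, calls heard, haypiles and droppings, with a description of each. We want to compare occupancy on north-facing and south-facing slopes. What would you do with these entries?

I would label each entry ambiguous or unambiguous, since believing them all tends to overcount occupied plots. Even a real call may come from beyond the boundary. Droppings fall on both sides: fresh ones stuck together with mucus confirm occupancy, while loose ones may be old. Confident sightings also confirm, but calls and haypiles alone remain uncertain.

Then model occupancy against aspect, giving every sign one detection probability for occupied plots and another for vacant plots. Hold the second at zero for unambiguous entries. The resulting known occupied plots make both probabilities estimable.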